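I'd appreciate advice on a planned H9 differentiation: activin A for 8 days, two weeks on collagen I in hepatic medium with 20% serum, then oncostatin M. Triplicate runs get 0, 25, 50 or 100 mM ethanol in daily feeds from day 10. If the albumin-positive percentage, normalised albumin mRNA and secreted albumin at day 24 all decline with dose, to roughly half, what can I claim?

The first alternative to consider is that two weeks of ethanol simply leaves fewer cells. That could halve secreted albumin per well, but indiscriminate loss cancels out of both the albumin-positive percentage and normalised mRNA. To explain all three, death would have to be strongly selective. As an illustration, reducing a culture from 60% to 30% positive would require losing about 70% of the positive cells while sparing every negative one, or over 40% of the culture. Hepatic cells could be somewhat more vulnerable because they oxidise ethanol, but these immature cells generally have modest capacity to do so, and cultured cells commonly tolerate these concentrations. Some toxicity at 100 mM is plausible, but it is unlikely to explain the whole pattern. Cell counts and a death marker during exposure would size its contribution.

The denominators could also differ between treatments. A reference transcript that doubled with ethanol would halve normalised albumin mRNA, but it could not lower the stained fraction or the secreted protein. Agreement among the three measurements makes this an unlikely explanation.

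Evaporation means that exposure will fall between feeds, and vapour may reach nearby control wells. Daily replacement limits the first effect, and both would tend to narrow the differences between groups. The doses should therefore be described as nominal, but the trend stands.

The result would support the claim that ethanol, given from day 10, dose-dependently impairs the development of albumin-producing hepatocyte-like cells from H9 cultures, by roughly half at the highest dose. Impaired hepatic differentiation or maturation is the likeliest reading, with secretion best reported per viable cell. The claim does not extend to endoderm induction, which precedes exposure, or identify which later stage is sensitive. Since all three readouts concern albumin, describing a broader maturation defect would take additional markers, such as HNF4A, AFP and cytochrome P450 activity.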